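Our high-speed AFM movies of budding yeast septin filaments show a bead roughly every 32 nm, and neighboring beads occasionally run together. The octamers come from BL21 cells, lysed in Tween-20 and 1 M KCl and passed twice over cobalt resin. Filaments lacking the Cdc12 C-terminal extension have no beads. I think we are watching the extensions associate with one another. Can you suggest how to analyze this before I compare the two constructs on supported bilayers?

Beads that run together may be E. coli lipid riding on the extensions. Even your stringent purification can apparently leave it attached. Removing Cdc12's extension would remove its cargo too, and the 32 nm repeat simply reflects the octamer's length. This interpretation lacks chemical confirmation in septins, so make that your priority.

Prepare chloroform–methanol extracts of each construct and of buffer alone. Examine them by thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and Tween standards. Then assay phosphorus in the washed organic layer, which excludes the septins' bound nucleotide. Determine your detection limit, correct for recovery of a lipid spike, and divide moles of phospholipid by moles of octamer.

If lipid turns up, add an on-column CHAPS wash before tag cleavage, dialyze, and recheck lipid content and octamer integrity. Record new movies before and after adding lipid back. Loss and return of the beads would strongly indicate lipid.

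Start the bilayer comparison once both constructs carry similarly little lipid, because occupied sites might distort affinity. For now, call the beads "putative co-purified lipid clusters."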